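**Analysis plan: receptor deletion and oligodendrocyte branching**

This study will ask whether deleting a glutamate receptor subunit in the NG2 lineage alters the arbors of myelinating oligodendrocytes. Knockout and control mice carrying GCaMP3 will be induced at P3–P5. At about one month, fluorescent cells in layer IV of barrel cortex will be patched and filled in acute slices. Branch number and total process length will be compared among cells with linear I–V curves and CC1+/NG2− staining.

**Default classification.** Eligible cells will be termed putative differentiating oligodendrocytes, and every report will state that they were selected by live fluorescence. In at least one line of this type, cells meeting these criteria lack myelin basic protein (MBP), and waiting until three months does not change that. Without staging, a branching difference among differentiating cells could be misreported as a change in myelinating ones.

**Tissue processing.** About a week will be allowed per batch.

1. Cells will be filled with 5 mM biocytin, and slices fixed for MBP, CC1 and NG2 staining.
2. Slices will be permeabilized overnight in 1% Triton X-100 with 10% goat serum.
3. Anti-MBP, diluted 1:100 in the same solution, will be applied for four nights.
4. Washed slices will receive secondary antibody and fluorescent streptavidin for two days at 4 °C.
5. Arbors will be imaged at confocal intervals of 0.3 µm.

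**Scoring.** An observer blind to genotype will score a cell as myelinating only when its filled processes join MBP+ sheaths. An MBP-negative score will require stained myelin at the same depth. Otherwise, MBP status will be recorded as undetermined.

**Availability of myelinating cells.** Spare fixed sections from each genotype, matched for age, region and induction, will be stained for GFP, CC1 and MBP. Frequent GFP+/CC1+ cells with sheaths, alongside MBP-negative patched cells, would mean that targeting misses them. We would then pilot a reporter verified to remain bright after maturation. If such cells are infrequent, we would pilot labeling that is independent of the line.

**Comparison.** Branch number and process length will be compared between genotypes within each stage, with cells nested within animals. Stages will not be pooled. The primary analysis will concern putative differentiating oligodendrocytes, and conclusions about myelinating arbors will be drawn solely from cells with confirmed sheaths.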